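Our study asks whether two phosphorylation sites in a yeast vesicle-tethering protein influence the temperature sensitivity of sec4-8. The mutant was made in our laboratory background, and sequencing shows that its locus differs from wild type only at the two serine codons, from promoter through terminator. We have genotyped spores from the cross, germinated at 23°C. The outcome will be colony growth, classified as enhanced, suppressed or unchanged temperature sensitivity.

The analysis will use the existing spores. Rebuilding is warranted when an allele also carries a tag, because an effect requiring both tag and mutation can reverse an interaction and escape a tagged wild-type control. This locus contains only the intended changes, so the ordinary sibling comparison answers our question.

We will spot tenfold dilutions of at least three independent double mutants beside wild-type and both single-mutant siblings, starting from equal densities. Temperatures will extend below and above the sec4-8 growth limit. A series will count only if the sec4-8 siblings remain temperature-sensitive.

We will call suppression when doubles consistently grow where sec4-8 alone fails. We will call enhancement when doubles grow worse than expected from both single mutants. Otherwise, we will report no detectable interaction under these conditions. Disagreement among spores of the same genotype will prompt a check for a segregating modifier.

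Any consistent interaction will be attributed to the substitutions. Claims about secretion itself will require a direct assay, since these plates measure growth.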